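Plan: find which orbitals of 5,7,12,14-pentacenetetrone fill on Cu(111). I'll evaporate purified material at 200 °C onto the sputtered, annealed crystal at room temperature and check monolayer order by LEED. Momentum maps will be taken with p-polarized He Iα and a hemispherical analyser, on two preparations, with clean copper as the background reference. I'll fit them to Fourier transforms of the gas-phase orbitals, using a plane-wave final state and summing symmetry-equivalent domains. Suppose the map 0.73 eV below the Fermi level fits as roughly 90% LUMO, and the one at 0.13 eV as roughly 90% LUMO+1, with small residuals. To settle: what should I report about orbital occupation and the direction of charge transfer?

Following one molecule, I see it sublime at 200 °C, which a rigid fused quinone should tolerate, then land on copper, lose its excess heat and diffuse into an ordered layer. Electron exchange is essentially immediate. Its carbonyl oxygens bind to the surface and pull the frame out of plane, and it waits in that state until measured.

Would that bending and hybridization invalidate my templates? Momentum patterns mainly reflect the in-plane spacing and signs of orbital lobes. Vertical shifts of a few tenths of an ångström and mixing with copper can broaden features and change intensities, but misassignment would require one orbital to take on the nodal pattern of another. The LUMO and LUMO+1 are approximately opposite-symmetry combinations of the two quinone units' acceptor orbitals. Domain averaging blurs that distinction somewhat, but two maps each selecting a different template at about 90%, with small residuals, argue strongly that their identities survive.

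Is the molecule still intact after waiting and illumination? Room temperature copper in ultrahigh vacuum is unlikely to strip its hydrogens or oxygens, and helium lamp exposure is fairly gentle on a monolayer whose excitations drain rapidly into the metal. Damage extensive enough to matter would degrade both the order and the fits. Comparing early and late scans is sufficient.

I would report that both the former LUMO and LUMO+1 become occupied through electron transfer from copper into the molecule's π system. The LUMO, at 0.73 eV, is essentially filled. The LUMO+1, at 0.13 eV, is at least partly filled, and its line shape will show whether the Fermi edge cuts through it. The 90% values describe orbital character in the emission, not fractional occupancy. I would not convert them into a net molecular charge, because donation from oxygen to copper can offset some of the π gain.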